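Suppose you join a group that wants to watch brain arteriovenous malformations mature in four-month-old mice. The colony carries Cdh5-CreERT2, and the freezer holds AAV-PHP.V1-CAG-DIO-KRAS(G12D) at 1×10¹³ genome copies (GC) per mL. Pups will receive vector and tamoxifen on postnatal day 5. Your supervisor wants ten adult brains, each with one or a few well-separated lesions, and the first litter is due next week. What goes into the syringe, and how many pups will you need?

Work backwards from the number of lesions you want. You will be tempted to take a normal gene-delivery dose and trim it, but such doses are meant to reach cells everywhere, and you need only rare initiating events. Even 1×10⁹ GC gives nearly 60 lesions per brain and shortens survival. For about two lesions and a mouse that grows up, you need around 3×10⁷ GC.

So, first, write down that the mean count is roughly the dose divided by 1.6×10⁷ GC. The evidence for that proportionality is thin, and titres vary between facilities.

Second, therefore, pilot your own lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC. Record counts, spacing and survival at four months. Recalibrate whenever the injection age, capsid, promoter or mouse background changes.

Third, dilute in PBS with 0.001% Pluronic F-68. Go 1:100, then 1:10, then mix three parts with seven parts diluent. You now have 3×10⁹ GC/mL.

Fourth, inject 10 µL retro-orbitally under anaesthesia on day 5, and give 100 µg tamoxifen in corn oil subcutaneously in the same session. Cre-positive controls get empty vector and tamoxifen.

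Fifth, allow for empty brains. With Poisson counts averaging 1.9, about 85% have a lesion. If we assume 80% survival, you need 10/(0.80 × 0.85), or 15 Cre-positive pups. Add a margin, and update both fractions from your pilot.

Finally, search the entire brain, because lesions turn up anywhere and may span only 300–500 µm. Confirm feeding arteries and draining veins in a subset by latex infusion and clearing. Check the spinal cord and spleen for bleeding too. If you find dozens of lesions, or lose mice around weaning, cut the dose at least tenfold. And when you interpret your results, remember that viral KRAS overexpression may not capture everything about the human disease.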